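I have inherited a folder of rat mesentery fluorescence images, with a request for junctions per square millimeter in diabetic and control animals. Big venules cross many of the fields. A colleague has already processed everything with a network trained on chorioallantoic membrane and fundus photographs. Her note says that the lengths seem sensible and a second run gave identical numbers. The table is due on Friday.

The rerun tells me only that the program is deterministic. My real worry is the venules, which this network might render as tangles of little vessels. That would barely move length while multiplying junctions. Roughly tenfold inflation is possible in skinfold images, but the evidence is slim, and I cannot borrow that number as a divisor for mesentery.

I will settle the capillary rule, then choose the broadest venules in both groups, with a fine-vessel area for contrast. I must mark all their forks before seeing any tracing. Next I will follow each venule at high zoom. Any rung, ring or second track within its walls is false. Those junctions get their own tally, as do repeated markers, artifacts and omissions.

On matching areas I need automated/manual ratios for junctions and length, plus plots of manual minus automated against the pair's average. A falling trend would mean that the surplus grows with the measurement.

Rare errors and similar ratios would support a relative comparison. Frequent or unequal errors mean tracing by hand, so I will reserve about twelve minutes per image.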